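Any step that opens, extracts or separates a specimen may also detach its least protected components. The measurement then describes only what withstood the procedure.

In blue-native electrophoresis, a dye gives protein complexes the charge they need to move through a gel. It can also split the head of ATP synthase from its base. The freed head resembles an unfinished enzyme, so assembly is underestimated.

In bacterial binding assays, EDTA is added to improve a fluorescent protein's access to the cell wall. Some species then stop labelling, possibly because surface layers or essential metal ions are removed, and the protein's range is understated. In each case, an aid to detection reduces what is detected.

Consider a worked case.

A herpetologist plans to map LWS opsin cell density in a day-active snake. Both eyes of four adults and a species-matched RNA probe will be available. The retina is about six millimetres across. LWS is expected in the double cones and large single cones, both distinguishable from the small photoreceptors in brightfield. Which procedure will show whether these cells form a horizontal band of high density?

Here the aid to detection would be wholemount hybridization, and the unprotected component is the photoreceptor layer. In fish, this processing can lower densities and distort maps, probably by removing cells. If snake tissue behaves similarly, a continuous band could appear as separate islands. That possibility needs testing against untreated material, just as a gel can be run without dye or bacteria labelled without EDTA. Omitting hybridization also sacrifices the label, however, so cell shape must stand in for it.

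Mark both eyes for orientation. Hybridize one and establish, in intact patches from every region, which cone types and members are positive. Fix the other unhybridized, and count each type at about 200 systematic random sites, aiming for a coefficient of error below 0.1. Sum the types that consistently express LWS. Regional ratios of labelled to morphological density below one would suggest loss or failed labelling. Judge the band from the unhybridized map.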